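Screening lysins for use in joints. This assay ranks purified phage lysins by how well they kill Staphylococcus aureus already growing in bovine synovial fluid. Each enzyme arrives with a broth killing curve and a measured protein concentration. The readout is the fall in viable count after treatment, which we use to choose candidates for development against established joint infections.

1. Choose a target aggregate size, because infected joints can contain microscopic aggregates or visible clumps. Dosing whenever convenient leaves size uncontrolled.
2. Shake 10^5 CFU/ml in synovial fluid at 37°C and 200 rpm. Expect 5–30 µm aggregates around 6 hours and visible clumps by about 9.
3. Image a pilot in your assay vessel before, at and after 6 hours, since results vary between labs.
4. Add lysin when cultures reach your target size.
5. Test both sizes before generalising a ranking, because size may affect killing.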